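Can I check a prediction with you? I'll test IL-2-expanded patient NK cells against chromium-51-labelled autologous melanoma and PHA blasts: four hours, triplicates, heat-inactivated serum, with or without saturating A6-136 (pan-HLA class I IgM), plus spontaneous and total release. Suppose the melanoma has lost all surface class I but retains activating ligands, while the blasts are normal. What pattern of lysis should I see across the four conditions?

Let's see. The blasts carry normal self class I, which engages KIRs and NKG2A and should restrain even IL-2-expanded NK cells. Masking it releases that brake. The melanoma has already lost the brake and still has activating ligands, so it should be killed, and the antibody has nothing on it to mask.

Could A6-136 alter killing by some other route? An IgM won't engage CD16, so it shouldn't drive antibody-dependent killing, and heat-inactivated serum removes complement lysis. It will bind class I on the NK cells too, but they're unlabelled, so they release no chromium, and any appreciable change in their activity would show up against the melanoma. I don't see that altering the pattern.

So I'd expect high specific lysis of melanoma without antibody, and about equally high lysis with it. Blasts without antibody should sit near background, while blasts with A6-136 should show clearly increased lysis, though not necessarily as much as the melanoma.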